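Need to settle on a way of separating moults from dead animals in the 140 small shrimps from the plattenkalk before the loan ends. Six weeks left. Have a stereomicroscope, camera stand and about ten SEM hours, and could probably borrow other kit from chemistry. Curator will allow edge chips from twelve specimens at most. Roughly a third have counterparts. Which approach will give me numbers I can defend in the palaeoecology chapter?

I'd score all 140 under the stereomicroscope and use the SEM only for validation. Fix the criteria first: a displaced or missing carapace with an empty, articulated abdomen suggests a moult, while muscle or gut contents indicate a carcass. Emptiness only counts if these beds routinely preserve muscle, and check any counterpart. Anything else stays indeterminate, since decay also lifts carapaces.

Borrow a 365 nm UV lamp, as phosphatised muscle often fluoresces, although cuticle can too. Allow three weeks to photograph and score, counting part and counterpart once.

In week four, examine chips from four specimens per class with backscatter and EDS, choosing ones where the body meets the edge. Look for fibres, because phosphorus alone could be cuticle. Don't count laminated endocuticle as evidence of a carcass, since thin-shelled moults can retain it.

Then have a colleague rescore thirty blind. Report agreement and the moult proportion with its confidence interval, plus the extremes with indeterminates counted each way.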